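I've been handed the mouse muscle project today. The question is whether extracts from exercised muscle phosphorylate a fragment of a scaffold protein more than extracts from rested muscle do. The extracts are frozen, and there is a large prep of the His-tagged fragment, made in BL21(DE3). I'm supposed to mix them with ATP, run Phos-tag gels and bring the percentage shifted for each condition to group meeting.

That percentage only measures the muscle's contribution if the fragment starts unshifted, and nobody has looked. E. coli can phosphorylate a foreign protein that has no kinase domain. This would raise both conditions, flatten their ratio and perhaps fill the sites I care about. The evidence is too narrow to predict anything for this prep, so I'll measure it.

1. I'll run the stock, with and without phosphatase treatment, on Phos-tag and ordinary gels. I'm looking for a slow band that needs Phos-tag and responds to phosphatase. Without one, I can jump to step 5. I'd also go straight there if the kinase needs a priming phosphate.

2. Otherwise I'll use alkaline phosphatase in 50 mM Tris-HCl, pH 8.5, with 1 mM MgCl₂. I'll pilot doses and times around six hours at 37 °C, then treat the batch under conditions where the band has stopped declining. I need a mock tube too, and must watch for precipitation and breakdown.

3. Leftover phosphatase would fight the muscle kinases, so I'll choose one without a His tag and recover my fragment on Ni-NTA. Then I'll dialyze into kinase buffer containing neither phosphate nor EDTA.

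4. Before aliquoting, I'll see on Phos-tag how much shift survived.

5. All reactions get the same batch. I'll begin with 2 µg fragment, 30 µg extract protein and 50 µM ATP for three hours at room temperature, plus a no-extract tube and complete reactions stopped at time zero.

6. For every lane I'll take f = slow/(slow + fast). The number for group meeting is f(end) − f(zero), with exercised and rested samples on one gel.

Finally, I'll check loading on an ordinary gel and make sure phosphatase reverses any new shift. Even then, I'll have the balance of the extract's kinases and phosphatases, so I shouldn't name a particular enzyme.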